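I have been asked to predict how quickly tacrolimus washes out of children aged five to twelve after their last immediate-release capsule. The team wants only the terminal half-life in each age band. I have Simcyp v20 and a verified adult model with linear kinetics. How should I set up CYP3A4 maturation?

Slow absorption could masquerade as slow elimination, but immediate-release tacrolimus is absorbed much faster than it is cleared.

Choosing a liver profile also imposes a gut assumption, since Salem brings a maturing intestine and Upreti brings no intestinal ontogeny. Imposed structure can mislead, as when a genetic model allowing one population expansion misdates a history containing two. Here it can inflate oral AUC about twofold, although findings are mixed and anyone predicting exposure should check.

To mislead me, though, it would have to change the quantity I report. Gut first pass determines how much drug gets in. With linear kinetics, that raises or lowers the whole curve, while the terminal slope depends on systemic clearance and distribution. My concentrations may be off without my half-lives being affected.

I'll therefore run both hepatic profiles with their default gut settings, fit the terminal log-linear phase, and report the range of half-lives for each age band.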